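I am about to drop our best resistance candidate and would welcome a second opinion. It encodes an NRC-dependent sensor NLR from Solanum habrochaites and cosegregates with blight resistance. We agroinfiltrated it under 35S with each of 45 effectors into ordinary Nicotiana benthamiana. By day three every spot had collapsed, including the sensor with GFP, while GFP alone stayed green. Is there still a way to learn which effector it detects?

Dropping it now could throw away a real resistance gene. A transferred sensor can activate N. benthamiana's resident NRC helpers with no effector present, and may keep doing so under a weaker promoter.

Infiltrate the sensor alone into wild-type and nrc2/3/4 leaves. If only wild type dies, do all further work in the knockout, because supplying a better helper cannot remove the resident ones.

Next, express S. habrochaites NRCs from 35S, each with and without the sensor. Try NRC2 first if the sensor uses it. You need a helper that leaves both spots green yet supports death with a known compatible sensor and effector. Evidence for this remedy is narrow and donor origin guarantees nothing, so let these tests choose.

Then deliver sensor, chosen helper and one effector together in every spot, starting at an OD600 of 0.2, and score at three days. Include sensor plus helper as the negative control and the known pair plus helper as the positive. Hits should disappear when an unrelated sensor is substituted. Finally, infect stable transformants, since recognition does not prove protection.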